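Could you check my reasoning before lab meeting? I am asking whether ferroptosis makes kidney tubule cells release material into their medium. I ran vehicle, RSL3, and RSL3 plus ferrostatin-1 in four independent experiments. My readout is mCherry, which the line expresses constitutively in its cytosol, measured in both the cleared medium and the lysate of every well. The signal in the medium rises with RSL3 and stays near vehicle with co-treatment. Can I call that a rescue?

Yes, and your three groups are enough. A return to vehicle levels can mislead when the cells synthesize the measured substance by a route that ferrostatin-1 also slows. Prostaglandins are the usual concern, because the drug can reduce their release from healthy cells, so co-treatment has to be compared with the drug alone. Oxylipins also need a cell-free control, since medium supplies some that dying cells stop consuming.

Your analyte is a preformed cytosolic protein. Its production does not need lipid peroxides, fresh medium contains none, and your lysates account for any difference in how much each well holds.

Go ahead with the ordinary analysis. Subtract background fluorescence, correct for sample volumes, and calculate percent release as 100 × medium / (medium + lysate). Compare RSL3 with vehicle and with co-treatment, using experiment as a blocking factor, and give confidence intervals for both differences. If they support the pattern you describe, report that ferrostatin-1 prevents RSL3-induced leakage of cytosolic protein, as expected for ferroptotic membrane rupture.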